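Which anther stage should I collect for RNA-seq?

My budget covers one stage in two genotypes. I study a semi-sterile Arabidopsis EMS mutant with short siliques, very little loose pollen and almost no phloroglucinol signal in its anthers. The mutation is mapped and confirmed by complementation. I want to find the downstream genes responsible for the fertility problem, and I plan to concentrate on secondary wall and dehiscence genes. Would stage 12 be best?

The red colour comes mainly from coniferaldehyde residues, which are only one component of lignin. An anther can therefore be almost unstained, still show lignin autofluorescence and split open normally, yet release little because its pollen has aborted. Complementation identifies the gene without showing that one trait causes the other. You cannot yet call a dehiscence defect likely, and stage 12 libraries might mostly reflect missing pollen.

Choose your stage after comparing three or more biological replicates per genotype.

Above all, look at opening and contents. Cut toluidine blue sections from buds and fresh flowers covering stages 11 to 13. Wild type has an open septum at 12 and an open stomium at 13. Record when grains start to disappear, because a full locule at 11 can empty later. Then use Alexander stain on whole anthers, since shed samples miss whatever remains inside. Purple grains contain cytoplasm, whereas green, collapsed shells have aborted.

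Next, germinate any survivors in vitro and count their nuclei with DAPI, expecting three in normal mature grains.

To judge the lignin, clear some anthers and record endothecium autofluorescence on a confocal (405 nm excitation, 420–530 nm collection), keeping settings fixed between genotypes. Losing both signals supports reduced deposition. Losing only the stain suggests a compositional change, which would take chemistry to prove.

For the short siliques, put wild-type pollen on mutant pistils. If seed still fails to set, there is also a female defect. Follow with reciprocal crosses between heterozygotes and wild type, where under 50% heterozygous offspring indicates a gametophytic effect.

Keep your dehiscence focus only if pollen sits in anthers that open late or never. If opening is normal and grains collapse, sequence just before the collapse begins and report the staining separately. There is too little evidence to say which outcome is commoner, so let your sections decide.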